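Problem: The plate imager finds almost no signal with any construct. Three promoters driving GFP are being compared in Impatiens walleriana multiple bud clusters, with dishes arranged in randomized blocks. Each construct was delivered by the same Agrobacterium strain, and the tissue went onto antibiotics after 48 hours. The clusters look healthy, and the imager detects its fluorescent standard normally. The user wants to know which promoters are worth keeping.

Rejecting these promoters would blame them for what is probably failed delivery. Impatiens bud clusters express little or no GFP after the customary two or three days with Agrobacterium. They need six or seven, and even then only about a third will light up.

Repeat the inoculation with a six-day co-culture at 24°C in darkness. After immersion, pipette away the suspension and set ten clusters in each 100 mm dish on filter paper carrying only about 40 µL of inoculation medium. Leave out the agar. Both changes matter, because a long stay on a wet surface invites overgrowth, whereas nearly dry paper can hold the bacteria back for up to ten days. Inspect for drying, then transfer to bud multiplication medium containing 50 mg/L kanamycin and 250 mg/L carbenicillin. Image every block at the same interval after inoculation.

Support for this timing is limited, so check it with a proven GFP construct at several durations before ranking promoters. Other species on the same imager need their own timing.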